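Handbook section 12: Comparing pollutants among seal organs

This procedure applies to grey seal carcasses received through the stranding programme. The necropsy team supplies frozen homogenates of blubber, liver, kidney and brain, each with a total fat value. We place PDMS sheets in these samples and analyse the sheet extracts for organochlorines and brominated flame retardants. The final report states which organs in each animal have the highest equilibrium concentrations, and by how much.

Never extract a sheet until it has been weighed twice. PDMS takes up fat, and pollutants in that fat are otherwise counted as dissolved in the polymer. The excess ranges from several percent to around a quarter or more.

1. **Record the initial mass, m, of each solvent-cleaned, dry sheet.** Use the microbalance, because gains can be a fraction of a milligram.
2. **Provide ample tissue.** Pollutant depletion must stay under 5% so that sampling barely alters the level being measured.
3. **Set up replicates, procedural blanks and different thicknesses within 125–350 µm.** Replicates and blanks reveal weighing noise, which matters most for the small gains in brain.
4. **Expose at 4 °C.** Oily blubber takes two to three days unmixed. Lean tissues take seven to nine days, with sheets relocated eight to ten times a day, because the tissue beside them becomes depleted.
5. **Wipe, briefly rinse with water, dry and reweigh.** Surface residue and moisture would count as fat. Divide the gain by m to obtain f.
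6. **Keep each f with its own sheet.** A batch average hides differences of twofold or more between organs. Estimates from total fat can even invert the order, as lean kidney tends to add about twice as much weight as the fattier brain.
7. **Extract, then apply C = A / [m(1 + Kf)].** This removes the share carried by fat. C is the polymer concentration, A is the blank-corrected amount and K is the lipid/PDMS partition coefficient. Use 23 only when no compound-specific K exists. Multiply C by K for the lipid-based concentration.
8. **Check corrected values across thicknesses.** Agreement supports equilibrium, since thicker sheets equilibrate more slowly.
9. **Report corrected and uncorrected comparisons for each seal.** Close rankings may change, whereas large contrasts will survive.

Weight gain only approximates lipid uptake, and the kidney–brain difference is not firmly established. Trust your replicated weighings when an animal departs from it, and measure afresh for any new species, polymer or temperature.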